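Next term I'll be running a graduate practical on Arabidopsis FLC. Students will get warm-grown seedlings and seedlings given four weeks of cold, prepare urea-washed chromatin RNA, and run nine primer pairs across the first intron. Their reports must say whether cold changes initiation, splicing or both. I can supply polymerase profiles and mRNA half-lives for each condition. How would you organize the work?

Add total RNA from the same harvest. In this intron, chromatin lacks the falling cold/warm ratio expected from faster splicing, so students would conclude that only initiation changed. The total RNA ratio, however, rises toward the 3' end.

Begin by having everyone calibrate warm total RNA against genomic DNA. A downward 5'-to-3' profile would mean that lariat degradation is quicker than elongation, making that rise a sign of slower splicing at unchanged speeds. A level or upward profile means they should allow for cancelling gradients.

Next, estimate the elongation change from the fold change in this index: polymerase counts from −150 to +400 bp around the first major polyadenylation site, divided by the remaining gene-body counts. This assumes constant termination dwell time.

Then fit both ratio profiles using S(x) = F[(L − x)/v + 1/ks + fx/kd]. F, v, ks and kd describe initiation, elongation, splicing and lariat degradation, x is position, and L is intron length. Set the lariat fraction f to 1 for total RNA. Have groups compare chromatin f = 0, a fitted f common to both conditions, and a cold-dependent kd.

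Accept a claim of altered splicing when its direction matches the change in spliced/unspliced ratio divided by half-life.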